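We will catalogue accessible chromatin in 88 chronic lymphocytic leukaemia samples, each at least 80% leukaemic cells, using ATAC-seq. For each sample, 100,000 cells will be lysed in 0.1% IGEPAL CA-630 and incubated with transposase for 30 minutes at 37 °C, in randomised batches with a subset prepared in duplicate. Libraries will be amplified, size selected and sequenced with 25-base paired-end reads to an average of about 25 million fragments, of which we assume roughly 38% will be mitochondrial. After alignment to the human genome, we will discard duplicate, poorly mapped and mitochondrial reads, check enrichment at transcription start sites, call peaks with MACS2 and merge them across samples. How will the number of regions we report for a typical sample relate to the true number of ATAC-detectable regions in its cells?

The main question is whether enough reads survive filtering to find most accessible regions. Removing 38% of 25 million fragments leaves 15.5 million, and losing duplicates and poorly mapped pairs should leave roughly 9 to 12 million. Paired 25-base reads will miss some repetitive sequence, but most promoters and enhancers remain mappable.

As a rough estimate, suppose 20 to 30% of those fragments fall in 60,000 to 80,000 accessible regions. That gives about 25 to 60 fragments per region, against a background of one or two per 500 bases. Signal is very uneven, with strong promoters taking a large share, but a region with only about ten fragments can still be called. To miss most regions, you would need the median one to fall below that level, which would probably take severalfold fewer usable reads or poor enrichment. That could happen in your worst libraries, but it is unlikely in a typical one, and your transcription start site check should flag poor enrichment. The losses will mainly be weak distal elements and sites open in only a minority of cells.

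Non-leukaemic cells could push the count the other way. However, they make up at most 20% of a sample, are divided among several cell types and share many open sites with the leukaemic cells. Their specific sites will be diluted at least fivefold, so they should add relatively few peaks.

I would expect a typical sample to yield several tens of thousands of regions, a moderate underestimate that still captures the majority of its detectable regions and nearly all the strong ones. Deeper sequencing would add weaker peaks with diminishing returns, which you can quantify by subsampling your deepest libraries and pooled duplicates. The merged catalogue will be more complete and considerably larger than any single sample's list, because a site missed in one sample will often be called in another.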